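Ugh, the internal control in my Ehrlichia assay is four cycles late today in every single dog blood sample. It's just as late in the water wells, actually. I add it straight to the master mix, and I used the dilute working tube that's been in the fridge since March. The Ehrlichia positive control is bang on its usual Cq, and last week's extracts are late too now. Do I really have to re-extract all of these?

No, you don't need to re-extract. Your internal control working stock has most likely degraded or stuck to the tube. It goes in after extraction and is equally late in water, so the extracts aren't to blame, and the normal Ehrlichia control says the master mix is fine.

Make a fresh dilution from frozen stock and compare old and new in a few water wells. If the fresh one is also late, check that channel's threshold, then replace the control's primers and probe.

Today's samples match the water wells, so there's no sign of inhibition, but if your acceptance rules require an in-range control, repeat just the PCR. From now on, freeze single-use aliquots in low-bind tubes, in low-EDTA TE with carrier.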